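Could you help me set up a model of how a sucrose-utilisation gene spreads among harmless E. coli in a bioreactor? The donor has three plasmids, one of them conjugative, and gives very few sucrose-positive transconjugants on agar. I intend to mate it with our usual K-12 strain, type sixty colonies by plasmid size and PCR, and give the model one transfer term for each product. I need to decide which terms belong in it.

Spread those sixty colonies over several recipients, including strains from the reactor. A single recipient can make one route look like the only one, leaving your model short of whole terms. That happens with a Salmonella IncA/C–IncX1 donor on plates, though findings are mixed across labs and it isn't established for other plasmids or liquid culture. Test yours directly.

Start four separate donor cultures and mate a portion of each with every recipient. Tabulate product type against both strain and culture. If type follows culture, add independent matings before fitting anything. If it follows strain, give each strain its own set of routes.

Next, transform representatives into a plasmid-free host, check their restriction patterns against the original plasmids, and re-mate them into their original recipient and a common one. A gene joined to its helper can move vastly faster, so formation and onward transfer may need separate terms.

Don't enter colony proportions as reactor rates. Include every confirmed route, and restrict the model to the strains you tested, even if they all agree.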